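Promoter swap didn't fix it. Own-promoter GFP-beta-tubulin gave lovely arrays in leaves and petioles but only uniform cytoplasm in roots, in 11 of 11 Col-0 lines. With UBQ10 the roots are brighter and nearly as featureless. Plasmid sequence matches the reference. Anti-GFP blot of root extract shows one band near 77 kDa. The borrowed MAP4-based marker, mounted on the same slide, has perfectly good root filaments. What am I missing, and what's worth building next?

Most likely the fusion incorporates poorly into root microtubules, a known weakness of some tagged tubulins, including TUB4. Your controls argue against cleavage and mounting damage, and UBQ10 just added free protein.

- Build GFP-TUB4 with Thr166 changed to alanine (T166A), under its own 1.5 kb promoter. This promotes root incorporation, possibly by preventing phosphorylation there. Other isotypes would need testing.
- Alternatively, use UBQ10-driven GFP-TUA5, with an N-terminal tag and short flexible linker. Existing mCherry-TUA5 or YFP-TUA5 seed could save you the cloning.
- Screen about 20 T1 plants by their roots, keeping dim lines without twisting, which tagged alpha-tubulin can cause. Check T166A dynamics against another marker before measuring rates.
- Fall back on a weak MAP4 line, checking for bundling.

To confirm, extract roots with detergent in microtubule-stabilising buffer, then fix and stain for GFP and tubulin. GFP-negative arrays indicate poor incorporation. GFP-positive arrays mean free protein was masking them, so weaker expression may help.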